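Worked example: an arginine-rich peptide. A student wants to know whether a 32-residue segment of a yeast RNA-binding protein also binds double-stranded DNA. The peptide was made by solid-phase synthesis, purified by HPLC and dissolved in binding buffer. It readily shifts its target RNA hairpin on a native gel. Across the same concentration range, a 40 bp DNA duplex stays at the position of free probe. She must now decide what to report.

Most people would take the gel at face value, and here they would be right. A missing DNA shift is suspect when an RNA-binding protein comes from bacteria, because host RNA can follow it even through SDS gel purification and mask binding. Such preparations call for comparing RNase-treated and untreated protein. This peptide was made chemically and never met cellular RNA, so digestion would add nothing. The student should report no detectable binding to this duplex under the conditions tested, stating the concentration range and showing the hairpin shift as her positive control.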